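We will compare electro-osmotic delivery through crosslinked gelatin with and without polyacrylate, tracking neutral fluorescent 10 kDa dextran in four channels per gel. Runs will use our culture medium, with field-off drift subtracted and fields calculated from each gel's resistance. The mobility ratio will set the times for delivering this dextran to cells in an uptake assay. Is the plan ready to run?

A tracer ratio is being used to predict delivery, so I looked for a size gap between tracer and cargo. Two networks may treat size differently, leaving a bias that division doesn't remove. Larger dextrans can run slower in gelatin yet faster with polyacrylate, probably because the pores differ, so a small tracer can understate the blend's advantage for large cargo. Laboratories report mixed results, and anyone extrapolating across sizes should check both sizes in both gels.

Your cargo, however, is the dextran you track, in the same medium. Whatever the pores do to it is already in the measurement. Run the plan as written, and use the ratio for your 10 kDa deliveries.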